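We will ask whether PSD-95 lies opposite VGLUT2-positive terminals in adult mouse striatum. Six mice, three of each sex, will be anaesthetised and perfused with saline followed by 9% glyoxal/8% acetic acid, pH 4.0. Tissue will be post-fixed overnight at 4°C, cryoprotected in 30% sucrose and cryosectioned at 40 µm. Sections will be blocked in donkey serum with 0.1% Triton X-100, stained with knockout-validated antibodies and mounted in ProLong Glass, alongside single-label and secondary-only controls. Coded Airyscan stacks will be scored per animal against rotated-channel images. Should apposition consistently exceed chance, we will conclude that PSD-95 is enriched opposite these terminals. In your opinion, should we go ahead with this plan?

Detecting PSD-95 depends heavily on fixation. The protein sits within a densely packed postsynaptic structure, and conventional formaldehyde cross-linking can hide its epitopes, leaving weak or misleading staining unless retrieval is used. This plan uses acidic glyoxal, which generally leaves such proteins more accessible. The low pH is part of that chemistry, so neither neutralising the fixative nor adding protease treatment is warranted. Glyoxal-fixed tissue can be softer, but overnight post-fixation, sucrose protection and 40 µm sections are reasonable provisions for handling it.

Antibody penetration could decline towards the middle of a section. Triton and the lighter epitope masking reduce that risk, and the rotated comparison retains the labelling density at each depth. Knockout validation supports specificity, while the secondary-only sections would reveal binding to endogenous mouse immunoglobulin and the single-label sections would reveal bleed-through.

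Resolution is another consideration. Airyscan resolves roughly 140 nm laterally and less well axially, so it cannot show the synaptic cleft. However, VGLUT2 marks a vesicle cluster whose centre typically lies roughly a few hundred nanometres from the postsynaptic density, making apposition a suitable measurement. The high-index mountant also limits aberration with depth under oil immersion.

The striatum is crowded with PSD-95 puncta belonging to VGLUT1-positive cortical inputs, so some VGLUT2 terminals will have unrelated neighbours. Rotation estimates this accidental proximity while preserving punctum size and number. Cell bodies and fibre bundles leave gaps in both channels and can lower the rotated baseline somewhat. That chiefly affects the exact size of the enrichment, since true synaptic pairing should give a pronounced excess at short distances. The proposed conclusion is also appropriately limited, claiming neither that every pair is a synapse nor that every terminal is thalamic.

The study should go ahead as planned. The remaining risk of a misleading result appears low, and consistent excess apposition across animals would support the stated conclusion with good confidence.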